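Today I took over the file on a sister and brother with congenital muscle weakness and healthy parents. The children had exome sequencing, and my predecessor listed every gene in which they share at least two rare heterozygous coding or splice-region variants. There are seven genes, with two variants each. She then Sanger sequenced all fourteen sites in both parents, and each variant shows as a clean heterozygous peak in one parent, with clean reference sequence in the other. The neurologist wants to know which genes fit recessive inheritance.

I want to keep the genes with one variant from each parent and drop the rest. Before I do, is there any way that rule could throw out the answer?

It does so when a parent carries an allele that the variant caller failed to report. This happens most readily in homopolymers and other low-complexity stretches, and it can look like a confident reference genotype. The sign is a variant found in both children and neither parent. Such a variant has to stay under consideration until someone has looked at the parental reads.

Here, though, the list was drawn from the children alone, and each of the fourteen alleles has been seen directly in a parent's Sanger trace. None has an unexplained origin. Hunting for overlooked carriers would add nothing, so I can apply the standard rule as it stands.

First, I'll mark each variant maternal or paternal from the traces.

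Second, I'll keep each gene that has one of each, since the children then carry the variants on opposite copies.

Third, I'll set aside genes where both came from the same parent. Those variants lie on one copy in the children, and a healthy adult carries them both. I'll note that I am assuming a fully penetrant recessive disease.

Fourth, I'll rank what remains by rarity, likely effect on the protein and fit with muscle biology, without excluding a gene just because no disease has been linked to it.

Fifth, I'll confirm the leading pair in both children with the existing primers, and ask for RNA if either allele might alter splicing.

Finally, I'll report the genes that fit, explaining that segregation alone doesn't prove causation. This list doesn't cover homozygous variants, deletions or anything the children's exomes missed, so I'll run the first two searches separately and state the last as a limit.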